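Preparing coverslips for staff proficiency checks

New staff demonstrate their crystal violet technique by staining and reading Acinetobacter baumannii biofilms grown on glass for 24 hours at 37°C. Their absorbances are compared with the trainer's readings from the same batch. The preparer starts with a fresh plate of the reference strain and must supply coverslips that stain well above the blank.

1. Grow the starter for about 24 hours at 37°C without shaking. Static starters produce much heavier biofilm on glass than routine shaken cultures.
2. Mix at harvest and dilute straight to an OD600 of 0.05. An intervening shaken subculture could undo the benefit.
3. Never substitute a shaken culture because its OD matches. Growth history carries through dilution.
4. For each new strain, compare blank-corrected staining from at least three static and three shaken starters of equal age, because the size of the advantage is not well established.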